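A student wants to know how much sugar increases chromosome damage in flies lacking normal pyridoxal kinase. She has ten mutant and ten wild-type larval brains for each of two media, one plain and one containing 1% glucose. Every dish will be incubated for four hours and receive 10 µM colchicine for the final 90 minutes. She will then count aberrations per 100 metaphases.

Scorable metaphases accumulate because colchicine removes the spindle. In glucose-treated mutants, however, roughly 40% of mitotic cells keep theirs, so equal dosing gives unequal arrest and may yield fewer spreads. A remedy must improve arrest while leaving damage alone. That excludes pyridoxal phosphate, which also suppresses breaks. Tyrosine roughly halves resistance without detectably altering breakage, so she should include it at 1.7 mM in all four dishes from the start. Evidence for that neutrality is limited, so she should also score glucose-treated mutants without it.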